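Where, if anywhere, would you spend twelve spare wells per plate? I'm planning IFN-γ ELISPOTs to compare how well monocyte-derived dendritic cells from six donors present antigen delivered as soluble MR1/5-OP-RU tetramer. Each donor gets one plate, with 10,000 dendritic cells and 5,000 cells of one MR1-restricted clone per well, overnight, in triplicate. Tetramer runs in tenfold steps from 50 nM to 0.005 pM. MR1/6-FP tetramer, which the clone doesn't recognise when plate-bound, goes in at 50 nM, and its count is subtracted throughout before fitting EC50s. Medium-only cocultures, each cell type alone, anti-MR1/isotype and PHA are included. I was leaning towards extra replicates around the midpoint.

Eight tenfold steps in triplicate should locate each donor's transition reasonably well. More midpoint replicates would reduce counting noise, but would do nothing about an error in the number subtracted from every point.

What makes 6-FP tetramer a blank? On plastic, it presents a fixed ligand directly to the clone, which ignores it. Overnight with dendritic cells, it also becomes material to take up, process and respond to. Aggregates or microbial contaminants, if present, could induce cytokines such as IL-12 and IL-18 that promote IFN-γ release. Silence when plate-bound does not establish silence in this coculture.

Such background would probably depend on dose. The count at 50 nM might suit the top point, but the series extends ten million times lower. Subtracting it throughout could erase real low-dose responses. A freely fitted baseline would absorb a constant offset, but clipping negatives or fixing the baseline at zero would shift the EC50, and neither approach removes a background that rises with dose. Since donors differ in innate responsiveness, the error could masquerade as a difference in presentation.

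Do the other controls cover this? Medium-only cocultures give the zero-dose background, anti-MR1 tests MR1 dependence, and PHA shows that the clone can respond. None shows how quickly a 6-FP response disappears on dilution.

There is also a risk that soluble 5-OP-RU tetramer stimulates the clone without dendritic cells, since it is built to bind that receptor. The clone alone, without antigen, cannot reveal this.

I would spend nine wells on 6-FP tetramer at 5, 0.5 and 0.05 nM in triplicate. If all doses match medium, keep the planned subtraction. If counts rise with dose, subtract matched values, using medium below the point where they reach baseline and withholding the EC50 if they never do. Give the last three wells to the clone with 50 nM 5-OP-RU tetramer and no dendritic cells. A negligible count supports dendritic-cell dependence, whereas a substantial one means reporting the curves as overall coculture sensitivity, without ranking donors on presentation.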